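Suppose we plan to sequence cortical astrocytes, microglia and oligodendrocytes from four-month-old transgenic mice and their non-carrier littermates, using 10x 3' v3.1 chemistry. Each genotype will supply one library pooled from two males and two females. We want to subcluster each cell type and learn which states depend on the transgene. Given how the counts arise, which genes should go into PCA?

A hasty analysis could report a library difference as a transgene-dependent state. To see why, assume for simplicity that effects add on a log scale. For one gene in one cell type, we then have:

observed difference = genotype effect + animal effect + preparation effect.

Two libraries give one difference with three unknowns, and sequencing more cells cannot separate them.

Cmss1 and Cdk8 can run higher in one library across these cell types, enough to pass a twofold cutoff. The cause may be technical or biological. For two equally sized groups, a shift of d adds d²/4 to a gene's pooled variance. That helps it become a variable feature, enter PCA and influence which cells are neighbors. The usual lists miss both genes, and the shift can survive ambient RNA correction. Omitting them from the features removes their contribution whatever the cause, which leads to this procedure.

1. Fill `exclude` with the mitochondrial, ribosomal, sex and dissociation genes, plus the overexpressed gene and its pseudogenes. Check the symbols against the annotation.

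2. For each cell type, run the following between feature selection and PCA. It also drops two noncoding RNAs that can add unwanted variation. The list is workable, though not shown to beat others.

```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(obj) <- setdiff(VariableFeatures(obj), exclude)
```

3. If libraries still separate, seek genes shifted in one direction in every major type, beginning at an absolute log2 fold change above 1. Try removing unrelated hits first, sparing coherent programs such as an interferon response.

4. If a small, stress-marked cluster appears, assign sex from Xist and Y-linked counts. Where it is confined to one sex in one library, removing it and reporting the removal is workable.

None of this resolves the three unknowns. We therefore cluster without Cmss1 and Cdk8, keep their counts, and attribute neither to genotype without replicate libraries.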